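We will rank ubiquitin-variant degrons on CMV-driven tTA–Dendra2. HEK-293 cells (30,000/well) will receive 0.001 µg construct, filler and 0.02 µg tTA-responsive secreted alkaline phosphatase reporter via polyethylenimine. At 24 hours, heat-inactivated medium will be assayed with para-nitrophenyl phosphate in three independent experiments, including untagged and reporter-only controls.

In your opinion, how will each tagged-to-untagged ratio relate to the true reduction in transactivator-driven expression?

Let's start at the plate reader, which sees yellow nitrophenolate at about 405 nm. Medium colour adds an offset, which disappears if we use the initial linear rate. Heating removes most serum and cellular phosphatase activity while sparing the reporter, so that rate measures the reporter secreted over 24 hours.

Now let's imagine a perfect degron that leaves no tTA. We would still see some signal from promoter leak, and our reporter-only wells measure that floor. If it were, for illustration, 5% of the untagged signal, a true residual expression of 10% would read as 14.5%. That matters for the strongest degrons, but we already have the control needed to subtract it.

Next let's imagine a tag that destabilises nothing. We should get a ratio near one, unless it harms the cells. To mimic even a twofold reduction, toxicity would have to halve the output of the transfected cells. We are giving only 1 ng of construct per well, and the ubiquitin it contributes should be small beside the abundant cellular pool, so that is unlikely.

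Could we miss degradation because tTA saturates the promoter? The low dose and twentyfold excess of reporter plasmid by mass work against that. Any remaining saturation would weaken the link between protein abundance and expression, but the phosphatase would still report the expression that actually occurred.

So we should expect each ratio to track the true remaining fraction of tTA-driven expression closely, calculated as tagged minus reporter-only, divided by untagged minus reporter-only. A ratio of 0.2 means about an 80% reduction over those 24 hours. We can rank the degrons on that basis, treating any that are indistinguishable from background as tied, and without reading the numbers as ratios of half-lives.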